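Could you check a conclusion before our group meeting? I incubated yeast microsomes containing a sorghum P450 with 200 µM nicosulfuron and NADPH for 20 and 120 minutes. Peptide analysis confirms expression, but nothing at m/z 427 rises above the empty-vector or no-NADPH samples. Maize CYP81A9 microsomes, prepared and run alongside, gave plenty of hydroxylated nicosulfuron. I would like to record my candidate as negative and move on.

Record it as showing no detectable nicosulfuron hydroxylation under these conditions. A blank result is doubtful when the format has never been shown to detect turnover of that herbicide. Intact yeast can miss nicosulfuron oxidation, for instance, and microsomes can miss pinoxaden or clodinafop oxidation. Your CYP81A9 reaction made the product from the same substrate, in the same format and run, so that doubt does not apply. You have no need for whole-cell feeding. Show the control traces beside your candidate's and go on to the next gene.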